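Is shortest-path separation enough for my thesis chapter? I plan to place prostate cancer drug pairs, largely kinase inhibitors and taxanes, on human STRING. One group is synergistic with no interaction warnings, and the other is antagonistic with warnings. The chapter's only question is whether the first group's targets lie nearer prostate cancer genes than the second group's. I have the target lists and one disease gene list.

Yes, it is enough. Separation causes trouble with these drugs when someone expects closeness to toxicity genes to identify the pairs with warnings. In most cancers, synergistic unwarned pairs lie closer to toxicity genes as well as disease genes, and pulling those signals apart calls for propagation followed by enrichment.

Your chapter asks only about distance to cancer genes. Separation measures that directly, and for disease genes it generally runs in the expected direction.

Pool each pair's targets into a set A, and call the prostate cancer genes B. Calculate s = dAB − (dAA + dBB)/2. Here dAB is the mean distance from each gene in either set to the nearest member of the other, while dAA and dBB are the mean distances to the nearest other member of the same set. Lower values mean closer sets. Use the same network and disease list for every pair.

Go ahead with separation, compare the two groups' values, and report the direction and size of the difference.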